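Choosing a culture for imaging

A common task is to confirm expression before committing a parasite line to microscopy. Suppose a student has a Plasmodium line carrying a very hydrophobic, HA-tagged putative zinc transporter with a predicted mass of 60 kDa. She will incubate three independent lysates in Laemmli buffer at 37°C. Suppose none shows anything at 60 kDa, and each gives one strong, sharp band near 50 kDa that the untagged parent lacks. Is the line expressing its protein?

It is, and the blot can be read in the ordinary way. Sample temperature becomes a concern when a hydrophobic target gives no specific band anywhere in its lane. In Plasmodium lysates, such a protein can escape detection after 37°C treatment and appear after incubation at room temperature, to judge from laboratory experience with one example.

Here the target is plainly visible after 37°C. The band is absent from the untagged parent, which ties it to the tagged construct. It is also strong in three separate preparations, so neither aggregation, degradation nor borderline sensitivity is preventing its detection.

The empty position at 60 kDa is unremarkable. Gel markers are soluble proteins, whereas hydrophobic membrane proteins bind SDS and unfold differently, and they can run about a fifth below their calculated mass. A single sharp band near 50 kDa lies within that range.

The student should record the transporter as expressed, with an apparent mass of about 50 kDa, keep her 37°C protocol, and take the line on to microscopy.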